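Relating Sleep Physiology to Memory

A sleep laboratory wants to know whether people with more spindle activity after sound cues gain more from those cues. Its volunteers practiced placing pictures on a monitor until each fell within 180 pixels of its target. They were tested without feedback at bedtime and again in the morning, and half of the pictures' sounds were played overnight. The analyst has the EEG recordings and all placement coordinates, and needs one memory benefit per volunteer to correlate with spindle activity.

The correlation depends on what the benefit score captures. Generous training leaves volunteers with personal, slightly displaced versions of the locations, and these are presumably what the sounds reactivate. Preservation should therefore be measured from the bedtime response.

Overnight change in target error is a poor substitute. A picture placed 120 pixels east of its target that then moves 50 pixels north finishes 130 pixels away, so only a fifth of its movement registers. Using bedtime error as a covariate cannot restore the missing direction either.

Begin by removing probable bedtime guesses, such as errors more than two standard deviations above the volunteer's mean. Match the remaining cued and uncued pictures on bedtime error.

Next comes the essential calculation. For target (xs, ys), bedtime response (x1, y1) and morning response (x2, y2), compute:

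drift = sqrt((x2 − x1)² + (y2 − y1)²)

error = sqrt((x2 − xs)² + (y2 − ys)²)

Declare drift primary and error secondary in advance. Before separating conditions, confirm that most volunteers have lower mean drift than mean error. If they do not, bedtime offsets may be mostly noise, and error is safer.

Each volunteer's benefit is mean uncued drift minus mean cued drift, with positive values indicating stabilization. Test these benefits against zero.

To assess wild guessing, fit morning responses with a two-dimensional Gaussian around the reference point plus a uniform density of 1/screen area, pooling volunteers if trials are scarce. Classify responses as remembered when the Gaussian is more probable. Compare the conditions' rates using each reference point in turn.

Finally, correlate the benefits with spindle activity, and report the error-based version alongside. A sensitivity advantage for drift remains tentative, and claiming one requires comparing the effects directly. Expect the scores to converge under strict training, and favor error if correctness is the question or targets were shown again after the bedtime test.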